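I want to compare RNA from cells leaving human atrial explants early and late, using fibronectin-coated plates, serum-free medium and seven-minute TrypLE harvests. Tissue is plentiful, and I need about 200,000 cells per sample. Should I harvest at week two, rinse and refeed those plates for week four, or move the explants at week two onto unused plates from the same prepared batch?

**Best answer:** Look at what your first option reuses: a surface that has been through a digestion. Recovery procedures often take accessible or weakly held material along with their target, and its absence then gets read as biology. A kinase isolated on beads, for instance, probably loses its bound ADP, and seems hardly to need its regulators until that is reloaded.

Your counterpart to the ADP is the coating. Late cells on the old plates could be scarce or clumped, so changes caused by poor attachment would be credited to time in culture. I'd take the unused coated plates, checking that the moved pieces reattach.

The specific hazard is that one short TrypLE harvest can leave serum-free dishes poorly adhesive, probably by removing fibronectin, so the next harvest collapses while the tissue is still releasing cells. The evidence comes from few cultures, but either way your late cells should get fresh coating. If some pieces can't be moved, renew it around them after every collection. Rinse away the enzyme, cover tissue and plastic with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and replace that with medium.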